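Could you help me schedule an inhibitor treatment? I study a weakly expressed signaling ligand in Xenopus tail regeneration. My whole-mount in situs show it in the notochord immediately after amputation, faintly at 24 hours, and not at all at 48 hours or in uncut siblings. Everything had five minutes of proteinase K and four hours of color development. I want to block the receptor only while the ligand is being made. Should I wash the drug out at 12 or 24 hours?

Most people would end treatment when the stain fades, but yours fades just as wound epithelium seals the notochord. Reagents enter a cut notochord easily and a closed one poorly, so expression may continue unseen. Establish detection in healed tails before choosing a washout time.

1. Repeat the 24- and 48-hour samples with 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole.
2. Pilot this on spare healed tails, because the timings rest on limited qualitative evidence. Start with 10 µg/mL enzyme at room temperature, check that the blastema and wound epithelium survive, and shorten development if sense controls darken.
3. Include fresh stumps as positive controls, even if they saturate. Also cut some intact tails after fixation. Specific staining there means the transcript preceded injury.
4. Confirm any disappearance by hybridizing on sections, since even extended processing may leave access unequal.

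If the transcript persists at 48 hours, both proposed washouts would end treatment while the gene is still expressed.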